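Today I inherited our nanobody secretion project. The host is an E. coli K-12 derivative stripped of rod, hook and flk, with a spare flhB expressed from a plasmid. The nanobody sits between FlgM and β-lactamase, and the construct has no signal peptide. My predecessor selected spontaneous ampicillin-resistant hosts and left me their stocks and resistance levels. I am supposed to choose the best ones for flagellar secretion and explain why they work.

I cannot simply rank these by resistance, because ampicillin only tells me that the enzyme reached the periplasm. The spare flhB will have hidden the usual recessive mutants, so perhaps half my stocks are secY (prl) hosts passing the construct through Sec. Resequencing the construct would not expose them. That fraction comes from thin Salmonella evidence, so I need my own count.

I will remove fliP from a copy of each host and replate. Anything that still grows gets its secY sequenced, is checked for an acquired signal peptide, and leaves the shortlist.

For hosts that need fliP, I will read fliQ, fliP and fliR first. I will also delete fliK and, separately, put flk back. If either change alone stops export, a weakened pore fits. FliK probably lingers there long enough to switch FlhB without a hook.

That matters for production, since such a host may switch because it exports badly. I will compare ampicillin minimum inhibitory concentrations using FlgE-Bla and FliK-Bla, remembering that normal values cannot clear the pore.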